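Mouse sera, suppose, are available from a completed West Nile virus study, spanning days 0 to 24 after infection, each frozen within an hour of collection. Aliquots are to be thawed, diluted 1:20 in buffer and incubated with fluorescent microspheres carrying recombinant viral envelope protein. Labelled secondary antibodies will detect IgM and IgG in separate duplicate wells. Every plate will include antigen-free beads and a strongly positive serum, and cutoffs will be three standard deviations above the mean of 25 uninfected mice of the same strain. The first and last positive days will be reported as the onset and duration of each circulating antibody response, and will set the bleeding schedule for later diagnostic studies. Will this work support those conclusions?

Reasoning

The cutoff comes from uninfected mice of the same strain, which should capture ordinary background. Could infection make serum stickier? It could, but the antigen-free beads would reveal general sticking, and the strong positive will expose a failed plate, so neither worries me much.

What about weak positives, though, since they determine the first and last days? Serum frozen within an hour retains active complement, and a 1:20 dilution leaves a substantial amount. When antibodies cluster on an antigen-coated bead, they can bind C1q and trigger deposition of C4 and C3 fragments, provided the buffer leaves enough calcium and magnesium. Bound IgM is especially good at this. Those proteins can then obstruct the labelled secondary antibody, although labs have had mixed results on whether this suppresses bead signals. Would the controls notice? Uninfected sera and blank beads have no specific immune complexes to mask, while a strong positive could lose much of its signal and still pass. A modest response could therefore fall below the cutoff with every control looking fine, making onset seem late and duration short.

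Could IgG also crowd out IgM? Separate wells separate the detection, but both classes still meet the same beads. That matters only if antigen becomes limiting, which further dilution would help reveal. And does day 24 mark an ending? IgG normally lasts for months, and West Nile IgM can persist too, so a positive final bleed gives only a minimum duration.

As written, I would not trust these dates to set a bleeding schedule. Complement masking is the main risk, and I think it is likely enough to change the protocol, though I cannot say by how many days it might shift the window. I would heat-inactivate aliquots, including the cutoff sera and positive control, at 56 °C for 30 minutes, first comparing heated and unheated portions of early, middle and late sera at 1:20 and a higher dilution. I would then report detection windows, describing any response still positive on day 24 as lasting at least that long.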